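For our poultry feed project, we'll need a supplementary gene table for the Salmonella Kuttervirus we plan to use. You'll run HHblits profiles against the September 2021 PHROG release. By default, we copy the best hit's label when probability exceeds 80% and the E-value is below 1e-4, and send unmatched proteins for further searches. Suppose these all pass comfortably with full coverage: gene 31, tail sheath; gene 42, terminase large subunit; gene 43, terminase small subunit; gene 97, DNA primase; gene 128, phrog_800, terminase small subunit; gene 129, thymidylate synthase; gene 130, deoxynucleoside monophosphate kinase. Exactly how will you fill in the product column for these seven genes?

An HHblits hit tells me that a protein belongs with a sequence family. The probability and E-value support that relationship, but do not test the name attached to the family. A mislabelled PHROG would give an equally convincing hit, and our default would never send it for further searches. Full coverage rules out a match confined to one small domain, but cannot rule out a wrong label.

The tail sheath and primase are expected in a contractile-tailed phage with its own replication machinery. Genes 42 and 43 form an adjacent large and small terminase pair, so their positions support their labels. Genes 129 and 130 likewise make sense together. From memory, these phages use hydroxymethyluracil-derived bases, so gene 129 may really be a dUMP hydroxymethylase, a distinction that a family match would not settle.

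Gene 128 is the difficulty. It would be a second small terminase subunit, far from the packaging pair and beside nucleotide metabolism genes. Duplication or relocation is possible, but a phage normally needs only one, and gene 43 already fills that role. Small terminases are also poorly conserved, making labels in this category easy to propagate wrongly. I suspect that phrog_800 is misnamed in this release, although I am inferring that from context. A role in nucleotide or base modification is plausible, but neighbourhood alone cannot name the product.

I will enter gene 31 as "tail sheath protein", gene 42 as "terminase large subunit", gene 43 as "terminase small subunit", gene 97 as "DNA primase", gene 128 as "hypothetical protein", gene 129 as "thymidylate synthase family protein", and gene 130 as "deoxynucleoside monophosphate kinase". Copying the label for gene 128 carries a substantial risk of publishing a false function, so I will footnote its phrog_800 match and the conflict, and send it for further searches with the unmatched proteins.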